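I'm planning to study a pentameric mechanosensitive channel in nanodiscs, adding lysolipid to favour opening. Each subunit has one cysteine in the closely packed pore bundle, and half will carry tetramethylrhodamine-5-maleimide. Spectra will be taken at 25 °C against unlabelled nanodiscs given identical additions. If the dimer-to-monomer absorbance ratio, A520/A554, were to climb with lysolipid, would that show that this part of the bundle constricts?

Scattering from added lipid is the first thing most people would query, and your matched blanks take care of it. What remains is that your reporters sit on very short attachments in a structure that may loosen as it moves. When a signal comes from molecules fitting together, it measures their ability to find the right pose along with their spacing. Moving slightly apart can improve the fit if it frees them to rotate.

Your closed pore could hold the rhodamines near each other yet unable to stack, and an expanding pore could release them. You would then report a constriction where there was a widening. This dye can behave that way at the gate of a tetrameric channel, probably for that reason. For your pentamer it is only a suspicion, and an expansion that carried the dyes out of reach would lower the band in the ordinary way.

Because both mobility and distance can affect stacking, let the ratio identify states only after you have calibrated it on samples known to be closed and open. Get the direction of movement from homo-FRET, the energy transfer between like dyes that lowers anisotropy. Make a second batch at 0.05 dye per subunit, so that about nine in ten labelled pentamers have a single dye, and titrate both. Require steady anisotropy in the sparse batch and an unchanged mean lifetime across batches and additions, since dark dimers can shorten the lifetime and raise anisotropy. Claim constriction only if the half-labelled batch then becomes more depolarized.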